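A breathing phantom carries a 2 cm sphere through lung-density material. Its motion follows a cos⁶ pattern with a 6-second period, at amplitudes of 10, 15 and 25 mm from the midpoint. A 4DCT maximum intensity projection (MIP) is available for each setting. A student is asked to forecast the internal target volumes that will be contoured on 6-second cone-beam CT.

Question 1. What volumes does the sphere actually sweep?

Answer. Add πd²A/2 to the resting volume πd³/6, where d is diameter and A is amplitude. The resting volume is 4.2 cc, so the totals are 10.5, 13.6 and 19.9 cc. Each MIP should come close to its total.

Question 2. What should the student forecast for the cone-beam scans, and why?

Answer. The forecasts are roughly 10, 5 and 5 cc. The first envelope survives, but from 15 mm only about 1.2 times the resting volume remains, which is around 40% of the MIP or less. Positions visited briefly contribute to few projection angles, leaving little to outline except the sphere at exhale. Merely trimming an inhale tail from the MIP would greatly overestimate both contours.

Question 3. Can these forecasts be extended to 12 mm, or to another sphere?

Answer. Both need measurement, because the change is too abrupt to interpolate and the evidence covers one target size. The transition may depend on travel exceeding diameter. Locate it by raising the amplitude in small steps, contouring consistently at −600 HU, and comparing each result with its MIP.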